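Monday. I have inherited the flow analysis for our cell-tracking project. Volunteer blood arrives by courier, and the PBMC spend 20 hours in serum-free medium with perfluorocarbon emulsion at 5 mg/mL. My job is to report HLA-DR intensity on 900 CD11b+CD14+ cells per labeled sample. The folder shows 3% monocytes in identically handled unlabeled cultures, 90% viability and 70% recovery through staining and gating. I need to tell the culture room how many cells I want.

My first thought is 30,000 live events, but that assumes labeling preserves composition. It can cut the monocyte fraction roughly 8- to 17-fold, and neither low-attachment flasks nor scraping guarantees protection. Multiplying 3% by 0.06–0.12 puts me around 0.2–0.4%.

I'll use 0.05 for safety, so 900 / (0.03 × 0.05) gives 600,000 live events. Dividing by 0.9 and 0.7 gives about 950,000 cells. I'll request a million and stop acquisition on the monocyte gate.

That factor is only loosely established. I want paired cultures from several volunteers, courier delay included, and then I'll plan just under my worst labeled-to-unlabeled ratio.

Good viability won't reassure me, so absolute monocyte yield gets its own column. To look for adherence, I'll inspect the flasks and stain a cold EDTA rinse. To look for cells with dimmed CD14, I'll add CD64 alongside HLA-DR. If monocytes are truly absent, my report must say that the intensity describes a remainder that may be unrepresentative.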